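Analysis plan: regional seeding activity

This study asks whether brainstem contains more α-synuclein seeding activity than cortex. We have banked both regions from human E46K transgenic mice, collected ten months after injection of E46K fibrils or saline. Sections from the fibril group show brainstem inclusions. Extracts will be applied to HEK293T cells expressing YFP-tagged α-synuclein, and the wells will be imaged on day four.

Puncta arise when seeds recruit reporter protein in cells that divide roughly daily. Slowly growing aggregates may be diluted out, so an E46K-only reporter could score both regions as empty. We will therefore use full-length E46K,A53T α-synuclein–YFP, with E46K for compatibility and A53T for faster aggregation. Because this rationale is unproven, we will first test both constructs on inclusion-bearing brainstem. Regions will then be compared by aggregate fluorescence per cell, relative to the corresponding saline tissue on the same reporter.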